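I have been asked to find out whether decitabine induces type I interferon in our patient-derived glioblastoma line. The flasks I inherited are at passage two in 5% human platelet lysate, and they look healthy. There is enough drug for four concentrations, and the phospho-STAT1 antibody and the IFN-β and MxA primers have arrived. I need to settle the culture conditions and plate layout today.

Most people would keep the medium and add matched solvent wells. But platelet lysate can itself switch on IRF3, IFN-β and MxA, so those controls could already be stimulated and mask induction. Halving it to 2.5% would still leave signalling. I will move cells into 10% fetal bovine serum (FBS) for two or three passages, keeping a lysate flask alongside. Since the evidence comes from one line, I will compare unstimulated phospho-STAT1, IFN-β and MxA in both, using FBS as the reference. Once the FBS baseline is low, stable and responsive to added interferon, I will dose there.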